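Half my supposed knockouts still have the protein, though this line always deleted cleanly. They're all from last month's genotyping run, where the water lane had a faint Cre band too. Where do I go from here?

Most likely that PCR was contaminated, and your protein-positive "knockouts" are Cre-negative mice that were miscalled. A band in the water lane makes every Cre-positive call from that run unreliable, so start by regenotyping.

1. Take fresh ear or tail tissue from every animal in the run, since the old lysates may be contaminated too. For mice already culled, use stored tissue.
2. Replace the water, primer dilutions, master mix and lysis buffer. Clean the bench, pipettes and punch with 10% bleach, rinse, and set up with filter tips well away from gels and PCR products.
3. Run Cre with an internal control amplicon, known positive and negative DNA, a water lane and a blank extraction. Recheck the floxed allele as well, and accept the run only if both blanks are clean.
4. Compare the new calls, made blind, with your protein results.

If the mice with protein turn out Cre-negative, the line is fine. Those confirmed as fl/fl can serve as controls, and you can reanalyze existing data by the corrected genotypes. If they really are Cre-positive and fl/fl, test the target tissue for the recombined allele. Little recombination points to Cre silencing or the wrong driver, while good recombination points to the antibody or undeleted cell types in the sample.

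Check any breeders chosen from that run first, before they cost you another generation.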